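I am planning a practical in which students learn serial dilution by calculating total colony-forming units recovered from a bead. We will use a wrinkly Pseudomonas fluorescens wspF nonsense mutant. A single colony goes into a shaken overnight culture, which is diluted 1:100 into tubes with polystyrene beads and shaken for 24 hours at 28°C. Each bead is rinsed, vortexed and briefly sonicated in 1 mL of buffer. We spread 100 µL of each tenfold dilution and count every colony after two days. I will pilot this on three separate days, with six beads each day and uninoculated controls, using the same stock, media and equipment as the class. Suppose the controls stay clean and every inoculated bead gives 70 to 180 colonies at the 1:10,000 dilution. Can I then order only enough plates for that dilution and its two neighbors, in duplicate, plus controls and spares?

Counts of 70 to 180 from 100 µL at 1:10,000 correspond to between 7 and 18 million colony-forming units per bead. The neighboring dilutions would give about 700 to 1,800 colonies and 7 to 18 colonies. Students would therefore see a crowded plate, a countable plate and a sparse one, and anyone whose recovery was tenfold higher or lower would still have something to count.

The strain deserves a moment's thought. A wspF mutant overproduces a sticky matrix, and smooth variants that escape this cost can arise and spread in shaken culture. That could upset an exercise that depended on colony appearance, but your students will count every colony, whatever its shape. Clumps that survive sonication will make the count lower than the number of cells, but you are asking for recovered colony-forming units, and a clump is legitimately one of those. Any effect of either process on the totals is already included in your pilot.

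Will the pilot represent the class? It uses the same stock, media and equipment, and eighteen beads across three days would have stayed within a factor of three, with clean controls arguing against contamination. The main new ingredient is inexperienced hands. Students will rinse and pipette less consistently, but errors of a few fold fit comfortably within your three dilutions. Someone who loses a bead or badly muddles the series needs to repeat the work, and your spares provide for that. Adding further dilutions for everyone would mostly buy lawns and empty plates, along with more spreading to get through in the session.

Yes, with those pilot results you can order six plates per bead, covering 1:1,000, 1:10,000 and 1:100,000 in duplicate, plus your controls and spares. An occasional student mishap is likely, but I would be very surprised if the class as a whole missed that range.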